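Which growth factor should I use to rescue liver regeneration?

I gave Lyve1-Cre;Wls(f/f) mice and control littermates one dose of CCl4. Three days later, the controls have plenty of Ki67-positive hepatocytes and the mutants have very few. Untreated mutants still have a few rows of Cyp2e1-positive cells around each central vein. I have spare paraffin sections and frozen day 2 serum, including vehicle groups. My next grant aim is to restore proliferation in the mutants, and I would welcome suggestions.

Best answer: Find out whether there was anything to regenerate. Mice that lose endothelial Wls before a single CCl4 dose can show no detectable injury, despite residual Cyp2e1 staining. Low Ki67 may simply mean that no tissue needed replacing.

Run ALT/AST on your serum and score necrosis on H&E, comparing each genotype with its own vehicle group. Expect damaged controls and mutants near baseline. You need the measurement because a thin Cyp2e1 band does not settle the matter, and other zonation mutants have reduced or unchanged injury. The evidence for Wls protection is limited, so pilot an earlier bleed to look for transient damage.

If the mutants were spared, rebuild the aim around Cdh5-CreERT2;Wls(f/f) mice. Give CCl4 on day 0, then tamoxifen on three consecutive days. Treat Cre-only controls identically, and include both genotypes without CCl4. Confirm similar ALT/AST rises on day 2, backed by histology and perivenous F4/80 staining on days 3–5. Choose a growth factor only if proliferation still lags after comparable injury.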